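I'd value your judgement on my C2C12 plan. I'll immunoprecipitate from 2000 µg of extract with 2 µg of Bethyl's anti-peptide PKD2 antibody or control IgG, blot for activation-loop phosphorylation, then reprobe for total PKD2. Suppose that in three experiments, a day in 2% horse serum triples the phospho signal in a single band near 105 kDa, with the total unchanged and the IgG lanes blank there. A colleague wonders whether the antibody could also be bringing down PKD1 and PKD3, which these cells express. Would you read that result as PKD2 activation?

If I imagine this conclusion turning out wrong despite clean controls, the step I come back to is what the beads captured. The activation loop is conserved across the PKDs, so the phospho antibody cannot identify the isoform. Control IgG would not reveal cross-reactivity of the PKD2 antibody, and the reprobe would show that PKD2 is present without showing that it is alone.

How likely is that cross-reactivity here? Anti-peptide antibodies intended for one isoform are normally raised against a stretch that differs from its relatives, and the PKDs have plenty of divergent sequence outside their conserved domains. Overall kinship therefore gives me little reason to expect shared binding. Size helps too, since PKD1 usually runs nearer 115 kDa and a substantial contribution should add an upper band. PKD3 runs too close to exclude that way, so there I am relying on the peptide's selectivity, which is easy to confirm by comparing the stated immunogen region with the mouse sequences.

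I also wonder whether another isoform could come down bound to PKD2, since PKDs can dimerise. But by either route, if PKD2 phosphorylation really stayed flat, the passenger would have to add twice the entire starting signal, all at PKD2's position. That would take substantial recovery of the other isoform, or very strong phosphorylation of it while PKD2, which shares its upstream kinases, failed to respond. A small contribution is possible, but I find it an unlikely explanation for a tripling.

So yes, I would read this as PKD2 activation. I would report a roughly threefold increase in activation-loop phosphorylation relative to total PKD2 after a day in 2% horse serum. That is an accepted marker of activation, although catalytic activity need not rise by exactly the same factor.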